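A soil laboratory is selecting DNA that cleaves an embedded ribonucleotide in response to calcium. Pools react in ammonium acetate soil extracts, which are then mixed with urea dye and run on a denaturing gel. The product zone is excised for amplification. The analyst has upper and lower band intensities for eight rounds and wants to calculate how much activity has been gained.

Load samples immediately after five minutes at 90 °C, having first chelated and desalted them. The reason follows from what the lower band contains.

Let c be the fraction cleaved, and f the fraction of intact strands folded compactly enough to accompany the product. The lower band's share is

A = c + (1 − c)f.

Reading A as activity assumes that f is zero. However, cations, including ammonium, let some guanine-rich strands fold in urea. Excision recovers sequences in proportion to A, so a sequence with no activity and a large f can outcompete a weak catalyst.

One intensity ratio cannot determine two unknowns, so f must be suppressed. Twofold EDTA over divalent metals binds those ions. Ethanol precipitation and a 70% ethanol wash remove most salt. Dissolving in 7 M urea and EDTA without added salt keeps it low. Heating melts the folds, and prompt loading denies them the minutes needed to return.

Typical values of f are not established. Check yours by eluting the lower band, heating it without salt, and immediately rerunning it with markers. Whatever returns to full length belongs to the second term. If that dominates, restart from an early pool.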